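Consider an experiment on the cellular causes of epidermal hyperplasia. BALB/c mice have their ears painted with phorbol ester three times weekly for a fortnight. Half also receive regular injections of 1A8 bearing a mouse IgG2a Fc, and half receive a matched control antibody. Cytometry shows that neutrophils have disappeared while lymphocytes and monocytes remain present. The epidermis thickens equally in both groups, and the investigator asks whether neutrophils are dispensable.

A depletion must be checked for gains as well as losses. This antibody can expand blood and skin monocytes, which might take over the missing cells' inflammatory work. The evidence is limited and compensation is unproven, so measure the expansion in the strain at hand.

Collect blood at baseline, a day after every injection and before the next, and collect ears at termination. Among live CD45+ CD11b+ cells, define neutrophils as Ly6C-intermediate, Siglec-F-negative and, in blood, CD115-negative, because injected antibody hides Ly6G. Define monocytes by CD115 in blood and high Ly6C in skin. Express both per microliter and per ear, as frequencies rise automatically after depletion, and estimate ratios to controls with confidence intervals.

Convincingly stable monocytes allow the result to stand. An increase calls for repetition with another regimen, such as rat 1A8 against its own inflamed isotype control. Repeat all counts, since rat antibody may deplete poorly or fail to spare monocytes. Unaltered thickening under both regimens argues against a neutrophil role, provided each substantially reduced skin neutrophils.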